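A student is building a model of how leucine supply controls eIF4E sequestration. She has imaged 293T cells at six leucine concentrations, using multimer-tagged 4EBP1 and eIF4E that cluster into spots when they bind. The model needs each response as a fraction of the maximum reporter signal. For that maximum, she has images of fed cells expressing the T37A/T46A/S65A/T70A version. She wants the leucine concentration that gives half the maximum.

**1. What must she do before fitting anything?**

She must replace her reference with 4EBP1 whose serines and threonines are all alanines. Alanines across the RAIP motif, residues 13–16, are a less studied alternative. The four-site mutant still gains spots upon mTORC1 inhibition, so in fed cells it sits below the maximum.

**2. How would the original reference distort her answer?**

Dividing by too small a maximum inflates every fraction. Because spots increase as leucine falls, the curve would cross one half at too high a leucine concentration.

**3. How should she validate and use the replacement?**

Findings differ among laboratories, so she should test both mutants with vehicle and 50 nM Torin1 for about 12 hours. Her 293T cells may need a different exposure, which she can establish with wild type. Within matched fluorescence bins, she scores the percentage of cells exceeding ten spots. The reference must be equally high under both treatments. She then divides each wild-type percentage by the reference percentage and refits.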